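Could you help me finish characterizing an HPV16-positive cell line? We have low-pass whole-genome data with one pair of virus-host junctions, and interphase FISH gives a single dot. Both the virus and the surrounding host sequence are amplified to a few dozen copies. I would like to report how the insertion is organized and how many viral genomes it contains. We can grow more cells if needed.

Your results support alternating viral and host repeats, but the cells could also contain an array made entirely of virus. That would contribute only two host junctions and might share the dot. Comparable amplification doesn't rule it out, so I would measure each arrangement, using matched passages.

1. Calculate total copies as ploidy × viral depth / baseline host depth.

2. Run a Southern with a viral probe, using a noncutting enzyme to check for episomes and a single cutter to distinguish arrangements. Head-to-tail copies and episomes run at 7.9 kb after single cutting. Multiply total copies by the fraction of signal in the predicted junction bands. This is your key estimate for the alternating array.

3. Hybridize combed, counterstained DNA with viral and flanking probes in different colors. Classify roughly a hundred virus-positive fibers, making sure to include those without flanking signal.

4. Compare the highest alternating repeat counts with the blot estimate, since breakage shortens fibers. Don't treat fiber percentages as copy percentages.

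The site's count could fall slightly or severalfold. Report any virus-only array as unlocated.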